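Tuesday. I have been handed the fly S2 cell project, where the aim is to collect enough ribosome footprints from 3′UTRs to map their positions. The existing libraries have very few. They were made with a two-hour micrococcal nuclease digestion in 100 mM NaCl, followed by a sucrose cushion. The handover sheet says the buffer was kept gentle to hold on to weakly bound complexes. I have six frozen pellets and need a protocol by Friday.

My instinct is to keep the buffer gentle too, but that guards against the wrong loss. These fragments withstand salt, and nuclease destroys them more readily than coding footprints. A long, low-salt digest works against me twice.

I will start with 350 mM KCl, 5 mM magnesium and 5 mM calcium, using about 100 units for 40–60 minutes at room temperature. That might put as much as a fifth or so of mRNA reads in 3′UTRs. I will sacrifice reading frame, which I can accept.

The support is thin and other groups get mixed results, so one pellet goes to a pilot. I will split its lysate between 100 and 350 mM KCl and titrate the enzyme in each, since equal units need not cut equally. Gradients, fragment lengths and the 18S rRNA share will tell me which tubes match in digestion.

Then I will compare 3′UTR reads over total mRNA reads. If the salt gap closes in matched tubes, slower cutting is the likely explanation. Whatever I recover, I cannot call it translation on this basis.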